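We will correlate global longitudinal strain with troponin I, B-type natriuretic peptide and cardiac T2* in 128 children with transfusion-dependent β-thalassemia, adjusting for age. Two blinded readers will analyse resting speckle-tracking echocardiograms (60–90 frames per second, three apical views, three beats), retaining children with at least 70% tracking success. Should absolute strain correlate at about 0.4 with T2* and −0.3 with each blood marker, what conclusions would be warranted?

Let's follow a heart muscle cell. It has accumulated iron over years, and that burden stays steady while the child waits and lies down for scanning. Its shortening does respond to filling and haemoglobin, as does natriuretic peptide release, so we should record time since transfusion. Variation there could contribute to the peptide correlation, but would mostly blur the one with iron.

Next we ask whether ultrasound follows that shortening faithfully. At roughly 90 beats per minute we get 40 to 60 frames per beat, which is adequate for peak strain. Poor images mainly add noise and weaken correlations. To manufacture 0.4, image quality would need strong links to both measured strain and iron, roughly 0.6 each, after age adjustment. Children generally have good acoustic windows and the worst recordings are excluded, so that is unlikely.

We can therefore conclude that poorer longitudinal shortening is modestly associated with more cardiac iron, meaning shorter T2*, and with higher troponin and natriuretic peptide. Rough 95% intervals are 0.24 to 0.54 for T2* and −0.45 to −0.13 for each marker. With about 16% and 9% shared variance, strain offers complementary evidence of cardiac involvement, but these results would not establish causation, predict outcomes or justify replacing T2*.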